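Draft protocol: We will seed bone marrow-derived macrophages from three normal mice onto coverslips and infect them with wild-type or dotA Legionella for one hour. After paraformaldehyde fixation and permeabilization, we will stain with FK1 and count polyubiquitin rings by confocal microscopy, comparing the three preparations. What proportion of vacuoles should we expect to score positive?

Comments: This readout depends on a rim being brighter than its vicinity, and such readouts undercount when the vicinity is heavily stained too. With FK1, that takes a strong cytosolic polyubiquitin signal, which can make recruitment look falsely low. Whether human U937 cells have this problem varies by laboratory.

All your preparations, however, are mouse marrow macrophages, whose cytosol stains only faintly. Intact cells are the right material, and isolating vacuoles is unnecessary. Expect roughly 65–80% of wild-type vacuoles to be positive, with few rings on dotA. Your existing controls will show whether that holds in your hands.

1. Fix, permeabilize and stain as drafted.
2. Image all coverslips with the same unsaturated settings.
3. Confirm that the strains differ clearly, and set the threshold from dotA.
4. Score at least 100 vacuoles per strain from each mouse, directly in the intact cells.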